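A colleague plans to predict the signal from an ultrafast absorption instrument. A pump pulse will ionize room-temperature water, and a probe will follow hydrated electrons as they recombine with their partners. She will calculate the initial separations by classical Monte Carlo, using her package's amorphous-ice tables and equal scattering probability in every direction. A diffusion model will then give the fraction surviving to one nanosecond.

The elastic input should be revised before she predicts any decay. Ice values place slow electrons farther away than radiolysis kinetics indicate, and wider separations mean less predicted recombination. Rescaling by one factor can match radiolysis, but the fit remains poor at low and high energy.

She should begin with liquid-derived elastic mean free paths and their corresponding angular distributions, converting by σ = 1/(nλ) with n = 33.4 nm⁻³. Her inelastic inputs remain usable.

Because laboratories disagree in their results, she should test both elastic sets in otherwise identical runs. Each needs repeating with and without anion capture, an assumed process that also shortens distances. The targets are photoinjection distances below 2.5 eV, a root-mean-square electron–partner separation of 6.9–8.3 nm at 8.0–14.1 eV (local ejections included), and approximate continuous-slowing-down ranges above several hundred eV. The middle target is itself inferred from radiolysis models, and she should expect partial agreement.

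Her original plan can stand if ice satisfies all three. If it overshoots and liquid data come closer, she should predict the signal from the liquid data.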